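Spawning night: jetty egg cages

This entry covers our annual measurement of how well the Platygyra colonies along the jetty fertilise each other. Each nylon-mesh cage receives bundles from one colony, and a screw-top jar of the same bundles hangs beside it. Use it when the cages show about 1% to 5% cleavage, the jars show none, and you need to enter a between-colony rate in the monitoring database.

1. Do not simply subtract the jars. Bundles contain their parent's sperm, so every cage embryo could be selfed despite blank controls.
2. Score at three and six hours, because limited evidence suggests selfing can start late.
3. Genotype cage larvae and adults at several hundred SNPs, allowing the mother as father. Only genotypes reveal the sperm source, with non-maternal alleles marking outcrossing.
4. Enter total fertilisation multiplied by the outcrossed fraction. If genotypes are unavailable, mark the total "upper bound, possibly all selfing", so nobody mistakes it for mating.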